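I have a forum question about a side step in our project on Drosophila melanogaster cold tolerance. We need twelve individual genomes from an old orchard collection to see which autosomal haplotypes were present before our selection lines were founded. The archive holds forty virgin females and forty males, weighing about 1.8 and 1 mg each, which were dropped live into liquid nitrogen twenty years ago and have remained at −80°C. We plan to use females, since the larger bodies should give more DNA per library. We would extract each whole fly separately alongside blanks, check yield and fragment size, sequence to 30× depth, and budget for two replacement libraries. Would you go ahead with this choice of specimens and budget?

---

Let's see whether choosing females could put anything into those libraries that would confuse the haplotypes. My first thought is stored sperm, because a whole mated female carries DNA from her partners and sometimes a fertilized egg. These females are virgins, though, so that concern goes away. Even an occasional mistake in scoring would contribute very little against a whole body's DNA.

Next, extra body mass need not mean proportionally more useful DNA. Some of it is yolk and fat, and I know that fly ovaries contain polyploid cells that underreplicate certain regions. That mainly affects coverage in heterochromatin and a limited set of other sites, without changing which alleles a fly carries. For ordinary autosomal haplotypes it is no reason to switch, and one female should comfortably supply a low-input library.

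Would males make the analysis easier? Their single X would help with phasing that chromosome, but you are asking about autosomes, which are diploid in both sexes. The absence of meiotic recombination in males doesn't help either, because you are sequencing the individuals themselves. Twelve flies give you twenty-four copies of each autosome whichever sex you choose, enough to show common haplotypes, though rare ones can be missed.

Then there is their age. Twenty years would worry me for pinned specimens, but flies frozen alive in liquid nitrogen and held at −80°C should retain very good DNA. Your yield and fragment checks would reveal an unexpected problem before you paid for sequencing. Gut microbes or Wolbachia could take some reads, but that applies to males too, and 30× leaves reasonable room for calling heterozygous sites. The blanks cover contamination during extraction.

That leaves the budget. Two replacements for twelve libraries is a sensible allowance for well-preserved material, and you will still have twenty-eight females if an extraction disappoints. I see nothing here that predicts an unusual failure rate.

So yes, I'm confident in this choice. I would extract the twelve females and sequence them with the checks and budget you already have.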